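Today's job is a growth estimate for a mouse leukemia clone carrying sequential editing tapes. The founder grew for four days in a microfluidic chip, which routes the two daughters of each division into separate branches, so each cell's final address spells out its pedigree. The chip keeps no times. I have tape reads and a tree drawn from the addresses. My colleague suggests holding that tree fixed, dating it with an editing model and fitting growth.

Is there any reason to let the tree move? Fixing it causes trouble when the branching was guessed by clustering the edits, as with UPGMA. Wrongly placed cells are then thought to force nearly unedited ancestors, pulling divisions early and exaggerating growth. Here the branching comes from the chip addresses. Sisters are paired because they physically came from the same mother, so there are no clustering mistakes for the dates to absorb. A topology search would only try to recover something I already know.

I'll do as my colleague suggests. I'll fix the address tree, set the origin to four days, and estimate node times with per-tape editing rates and unequal insertion probabilities under a birth-death-sampling model. The sampling fraction will be estimated, with the counted fraction as a comparison run. Then I'll report net growth r with its interval and make the routine comparisons of exp(4r) with the number of cells on the chip and ln(2)/r with the line's normal doubling time.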